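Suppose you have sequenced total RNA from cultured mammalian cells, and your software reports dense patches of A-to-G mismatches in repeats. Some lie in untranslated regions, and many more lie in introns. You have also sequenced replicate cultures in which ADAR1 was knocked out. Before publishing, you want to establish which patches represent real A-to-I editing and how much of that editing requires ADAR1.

Judge your calls against cells lacking both ADAR1 and ADAR2, and reserve the single knockout for measuring ADAR1 dependence. This choice matters more than any threshold. ADAR2 edits repeats broadly in the nucleus, even in non-neural cells, and can preserve almost half the editing in a typical cluster. If you throw away everything that survives ADAR1 loss, you discard real intronic editing and make your software look worse than it is.

With all three genotypes sequenced, pool the wild-type replicates for discovery. Join regions of the same mismatch type lying within 100 nucleotides, and begin with a minimum of five sites. Isolated sites will need their own assessment. Include T-to-C with A-to-G in an unstranded analysis, and carry C-to-T and G-to-A through as noise controls.

Next, return to those regions in every genotype and compute E = G/(A+G) across reference adenosines. Where coverage is poor, give no verdict. Keep clusters for which 1 − E(double)/E(wild type) reaches 0.85. Those essentially unaffected by the double knockout are false, and the others remain ambiguous. Adjust the cutoffs so that controls form just a few percent of what you keep.

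Now bring in the single knockout. Divide E(wild type) − E(single) by E(wild type) − E(double), treating introns and untranslated regions separately. That is the ADAR1-dependent share. The rest is what ADAR2 manages alone, which may differ from its contribution alongside ADAR1.

The literature is mixed on how much survives, and mature mRNA or cells with little ADAR2 may retain far less. Check by running discovery within each knockout. The surplus of editing-type transitions over controls measures the residual in the single, and should be gone in the double.

Until you have a double knockout, describe reproducible decreases as ADAR1-dependent, leave unexplained survivors unresolved, and give upper and lower bounds on precision.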